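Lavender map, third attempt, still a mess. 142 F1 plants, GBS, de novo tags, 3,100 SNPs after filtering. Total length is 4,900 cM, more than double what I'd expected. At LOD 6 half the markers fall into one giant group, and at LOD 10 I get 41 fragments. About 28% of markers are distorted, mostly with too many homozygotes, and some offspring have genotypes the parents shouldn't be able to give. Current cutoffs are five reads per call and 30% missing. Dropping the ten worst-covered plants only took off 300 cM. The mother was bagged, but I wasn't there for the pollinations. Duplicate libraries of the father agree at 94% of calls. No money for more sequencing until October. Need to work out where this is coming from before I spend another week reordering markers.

My best bet is heterozygotes being miscalled as homozygotes. That explains the distortion and impossible genotypes, and 6% disagreement between duplicates is ample to double a map's length. Next come selfed or stray-pollen offspring, then collapsed paralogues joining unrelated groups, or alleles split into separate tags.

First, bin the father's duplicate calls by depth. If mismatches are mostly heterozygote versus homozygote and fade by 10 to 15 reads, you have both the cause and your cutoff. If they persist, suspect poor library complexity, bad tags or contamination.

Then count impossible genotypes per plant and per marker, using deep calls only. Where the parents are opposite homozygotes, true offspring are heterozygous throughout, selfs match the mother, and stray-pollen plants lack the father's allele at a sizeable fraction. Remove those plants. Errors concentrated in particular markers suggest null alleles from restriction site variation, which extra depth won't fix. Drop those markers, along with tags showing over twice the median depth or excess heterozygosity.

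If deep calls still show excess homozygotes, compare your tags all-against-all with blastn. Alleles kept as separate reference tags each attract their own reads, hiding heterozygotes and SNPs. Keep one tag per group with at least 98% identity, then realign and call again. That cutoff is a starting point, so raise it if excess heterozygosity suggests merged paralogues.

Rebuild in Lep-MAP3 from genotype likelihoods, which makes use of shallow calls, scanning LOD from about 8 to 20. If it's still tangled, make separate parental maps from a few hundred deep markers segregating 1:1, then add the rest. None of this needs new sequencing. Leave ordering until the group count is stable and near your haploid chromosome number.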